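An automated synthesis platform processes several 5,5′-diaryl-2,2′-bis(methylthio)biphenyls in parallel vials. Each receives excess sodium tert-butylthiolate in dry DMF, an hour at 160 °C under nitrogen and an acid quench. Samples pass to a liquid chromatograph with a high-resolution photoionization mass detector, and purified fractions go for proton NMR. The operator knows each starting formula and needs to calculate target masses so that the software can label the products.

The targets follow from the atoms that each possible reaction removes. Let M be the neutral monoisotopic starting mass.

Replacing two methyl groups with hydrogens removes two carbons and four hydrogens overall, so the dithiol lies at M − 28.031. Joining the sulfurs removes two more hydrogens, or 2.016, placing the disulfide at M − 30.047.

A search that stops there assumes both aryl–sulfur bonds survive. Yet these biaryls can expel a sulfur in hot thiolate and become dibenzothiophenes, plausibly because the new ring is aromatic. Subtracting another 31.972 gives M − 62.019. Make this the leading target, since omitting it could leave the main product unlabelled.

First, enter all three values, adding 1.007 for protonated ions. Keep the source gentle and establish the sulfur count of each major product. Because fragmentation can also remove sulfur, analyze the isolated material for sulfur whenever that explanation remains open.

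Second, derive the NMR check from geometry. All three products have equivalent halves, the same coupling pattern and no SMe group, so those features cannot separate them. Closure does flatten the core, making the protons ortho to the biaryl bond into deshielded bay protons. Seek a signal split by no more than about 2 Hz, roughly between δ 8 and 9 in CDCl₃, and compare with similarly substituted twisted compounds, which should lie upfield.

Third, use reactivity. Neither cyclic product has SH protons, but only the disulfide has a sulfur–sulfur bond. It should therefore reduce reversibly to a thiol, while the dibenzothiophene should withstand borohydride.

Finally, confirm important assignments against references made by brominating dibenzothiophene at 2 and 8, followed by Miyaura borylation and Suzuki coupling.

The arithmetic is general, but the reaction has little precedent and no established scope, so evaluate every vial separately. Where both sulfurs are wanted, try cooler or shorter programs with the same three targets.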